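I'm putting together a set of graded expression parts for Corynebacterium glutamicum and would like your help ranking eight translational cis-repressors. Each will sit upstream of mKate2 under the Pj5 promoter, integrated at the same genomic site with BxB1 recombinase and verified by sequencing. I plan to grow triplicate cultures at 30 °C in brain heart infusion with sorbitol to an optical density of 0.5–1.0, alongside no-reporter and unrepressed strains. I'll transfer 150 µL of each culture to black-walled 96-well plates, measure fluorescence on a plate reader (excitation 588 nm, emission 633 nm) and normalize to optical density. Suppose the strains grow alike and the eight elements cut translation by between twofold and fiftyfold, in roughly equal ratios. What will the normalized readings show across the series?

Let's start at translation. Our eight elements should give roughly 50, 32, 20, 13, 8, 5, 3 and 2% of unrepressed output, about 1.6-fold apart. Some mKate2 will still be immature and dark, but with equal growth that fraction cancels.

Next we put a dilute culture, carrying one integrated reporter, into the well along with its broth. As a rough estimate, ten thousand mature molecules per cell at a few hundred million cells per millilitre gives only a few nanomolar unrepressed, and about 0.1 nanomolar at fiftyfold repression. Red wavelengths help, but broth fluorescence, scatter and instrument background remain, and dividing by optical density removes none of them.

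Would that matter? To separate our last two elements, we need to resolve about 1% of the unrepressed signal. If background varies by roughly 5%, that signal must be well over five times background, which is doubtful here even with a strong promoter.

So we should expect a compressed series, with the weakest repressors distinguishable and the stronger ones bunched near the no-reporter strain, unreliably ranked. A pilot with the unrepressed and no-reporter strains will locate that floor. To rank all eight, we should wash and concentrate cells in buffer, allow maturation and subtract the no-reporter signal, or use flow cytometry with 561 nm excitation.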